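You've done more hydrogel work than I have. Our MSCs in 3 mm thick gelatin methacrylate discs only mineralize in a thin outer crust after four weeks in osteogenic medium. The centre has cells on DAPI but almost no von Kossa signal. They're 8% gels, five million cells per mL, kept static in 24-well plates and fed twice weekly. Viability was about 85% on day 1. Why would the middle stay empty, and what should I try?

Most likely the centre is short of oxygen and nutrients. At that density, static gels often support active cells only within several hundred microns of the surface, and the crust further restricts transport. DAPI also stains dead cells, and day 1 viability says little about week four.

Cut a disc across and run live/dead on the cut face, ideally at days 7 and 28, with alkaline phosphatase staining alongside.

- A dead core points to starvation. Cast 1 mm discs, raise them on mesh or inserts, and feed 2 to 3 mL three times weekly with gentle orbital shaking.
- A live core with round, phosphatase-negative cells suggests hypoxia or a restrictive network. If thinning doesn't help, try 5% GelMA or shorter curing.
- A live, phosphatase-positive core suggests the rim is capturing calcium and phosphate first. Reduce beta-glycerophosphate to 2 to 5 mM and withhold it for the first week.

Next round, I'd compare 1 and 3 mm discs, static and shaken, plus cell-free gels to reveal passive mineral deposition. If you need the full 3 mm, cast 0.5 to 1 mm channels through it, with perfusion as the fallback. Avoid adding more cells, which increases oxygen demand.

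Section through the middle without decalcifying, and check that your fixative is neutral, since acid strips early mineral.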